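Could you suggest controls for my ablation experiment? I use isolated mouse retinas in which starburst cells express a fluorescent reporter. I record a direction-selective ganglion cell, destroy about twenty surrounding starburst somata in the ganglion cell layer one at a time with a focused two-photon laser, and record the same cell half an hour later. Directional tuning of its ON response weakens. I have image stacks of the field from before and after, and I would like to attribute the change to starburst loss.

The controls an ablation needs depend on what the killing agent can reach. An immunotoxin injected into the eye spreads through living tissue and can kill cells its antibody never stains, including horizontal cells in another layer, so it calls for counts through the whole retinal depth. You are killing individual cells at a two-photon focus and recording within the hour. Damage is concentrated around that focus, so the usual checks on the targets, their neighbors and the recorded cell are the right ones.

1. Confirm in fixed tissue that the reporter cells are ChAT-positive.

2. Verify that each target died, using a membrane-impermeant dye. Lost fluorescence alone could be bleaching.

3. From your stacks, calculate local starburst loss as 1 − (intact cells after / intact cells before), within a fixed radius of the recorded cell.

4. Inspect adjacent somata for swelling or dye uptake. Fill the recorded ganglion cell and confirm that its dendrites are intact and that it still responds briskly to flashes.

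5. Run shams with the same number of laser exposures, at the same power and depth, aimed between starburst somata. Keep the half-hour wait, so that the shams also capture light adaptation and rundown.

6. Calculate the direction selectivity index as (preferred response − null response) / (preferred response + null response). Compare its change between ablated and sham preparations, with animals as replicates.

If the targets are dead, their neighbors are healthy and tuning weakens more than in shams, you can attribute the change to loss of those starburst cells. There is no need to section the retina and count cell classes in distant layers.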